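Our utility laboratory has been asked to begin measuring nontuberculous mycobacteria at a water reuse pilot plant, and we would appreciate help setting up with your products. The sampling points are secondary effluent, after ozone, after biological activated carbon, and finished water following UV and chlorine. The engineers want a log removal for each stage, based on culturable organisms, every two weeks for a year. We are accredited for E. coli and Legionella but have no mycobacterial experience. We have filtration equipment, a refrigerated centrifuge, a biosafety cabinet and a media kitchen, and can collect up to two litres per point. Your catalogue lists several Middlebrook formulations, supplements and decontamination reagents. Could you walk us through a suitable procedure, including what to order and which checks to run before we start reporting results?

We suggest cetylpyridinium chloride (CPC) decontamination followed by membrane filtration onto Middlebrook 7H11. Order 7H11 base, OADC enrichment, glycerol, CPC, a PANTA-type antibiotic supplement, 0.45 µm membranes and an acid-fast stain, plus 7H9 broth and ADC for growing M. fortuitum and M. avium controls. Prepare the agar with 0.5% glycerol, adding 10% OADC and antibiotics after cooling to 50 °C, and store it in the dark.

Collect two litres per point into thiosulfate, chill, and process within 24 hours. Treat with 0.005% CPC for 30 minutes at room temperature, filter promptly and rinse with 100 mL of sterile water. Start with 0.1, 1 and 10 mL of secondary effluent, 1, 10 and 100 mL after ozone and carbon, and 100 and 800 mL of finished water. Dilute small portions before filtering.

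Prepare two sets, incubating them bagged at 30 and 36 °C. Read twice in the first week, then weekly for eight weeks, allowing incubator space for overlapping rounds. Count each colony type, stain representatives and confirm a subset by genus PCR or hsp65 sequencing, because wastewater contains partially acid-fast relatives such as Gordonia. CPC only reduces competitors, so even readable plates from high-background water may carry mostly other organisms, distorting log removals. Pick at least 10% of colonies in proportion to their types, more if few confirm, and multiply each sample's count by its own confirmed fraction.

Before reporting, run three trial rounds with blanks, duplicates, media checks and spikes of both controls into each water type. Recovery differences between stages can otherwise look like removal. Include heterotrophic plate counts to flag where selectivity may be poor. Effluent overgrowth is the likeliest difficulty, so compare 0.005% with 0.04% CPC and adopt the mildest treatment giving readable plates with confirmed mycobacteria. If neither works, try centrifugation followed by sodium hydroxide and oxalic acid treatment, accepting greater losses. Selective RGM medium without decontamination is another good option, particularly for rapid growers.

Calculate confirmed CFU per litre from plates with roughly 10 to 80 colonies. Each stage's log removal is log10 of its inlet concentration divided by its outlet concentration. For outlet non-detects, use the detection limit and report removal as greater than that result. Overgrown plates are invalid. Warn the engineers that negative removal across the carbon is plausible, since mycobacteria grow in these filters.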